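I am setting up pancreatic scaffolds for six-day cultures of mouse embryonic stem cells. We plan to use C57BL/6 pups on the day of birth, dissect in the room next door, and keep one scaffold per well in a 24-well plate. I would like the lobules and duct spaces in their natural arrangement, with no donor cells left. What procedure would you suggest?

You are asking a framework to keep its arrangement after losing most of the material packed within it. A structure still under construction may depend on that packing, in which case it will slump however gently you unpack it.

This is probably the position of the matrix in a newborn pancreas. Simply softening an adult protocol gives a dense mass with broken basement membranes, so your cultures would meet the right collagen and laminin in the wrong layout.

The answer is to crosslink briefly before removing any cells. Dissolve EDC hydrochloride just before use at 0.96 mg/mL (5 mM) in 0.1 M MES, pH 4.7, without Tris or EDTA, which compete in the reaction. Treat the fresh organs for 5 minutes at room temperature.

Next give them 2 hours in acetone with one change, roughly 20 minutes in 10 mM NaOH, stopping at complete transparency, and 2 hours with about 500 U of DNase I at 37°C. Agitate throughout, with thorough ultrapure water rinses after all four treatments. Wash for three days in PBS with penicillin and streptomycin. Check a spare scaffold for open spaces and loss of nuclei and E-cadherin, then soak the rest in medium for 4 hours and seed.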